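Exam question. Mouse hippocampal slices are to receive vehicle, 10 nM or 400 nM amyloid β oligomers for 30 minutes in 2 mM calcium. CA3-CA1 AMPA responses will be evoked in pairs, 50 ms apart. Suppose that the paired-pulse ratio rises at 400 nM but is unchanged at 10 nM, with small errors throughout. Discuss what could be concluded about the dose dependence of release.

Model answer. The experiment infers an upstream event from a downstream response, although the treatment has access to both. Wherever this is so, a flat reading may mean either that nothing happened or that two effects balanced.

Release is upstream here, and AMPA receptors are downstream. The rise at 400 nM is consistent with reduced release, especially if the first response shrinks. It is tempting to call 10 nM subthreshold, yet such doses can increase release. The resulting fall in ratio might be concealed if oligomers desensitize receptors at rest, leaving less for the first pulse to desensitize. An effect that reverses with dose would then look like simple inhibition. This explanation is unreplicated, and evidence that desensitization normally lowers the ratio is mixed, so it must be checked locally.

The unchanged ratio thus does not exclude altered release. Both doses should be compared with vehicle by FM1-43 or pHluorin imaging, which takes precedence in any disagreement. A supporting experiment would block desensitization with 100 µM cyclothiazide in every group, using time-matched slices without it to measure its own effect. If 10 nM hides an increase in this way, that dose should now lower the ratio and enlarge the first response.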